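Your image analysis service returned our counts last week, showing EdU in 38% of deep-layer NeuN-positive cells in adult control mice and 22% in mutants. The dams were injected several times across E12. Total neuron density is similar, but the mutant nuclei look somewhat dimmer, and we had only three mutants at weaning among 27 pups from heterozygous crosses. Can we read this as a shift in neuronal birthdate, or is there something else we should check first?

Not yet. Dimmer nuclei could be falling below the detection threshold, so I'd check in this order:

1. Request per-nucleus intensities, try several thresholds, and hand-count a blinded subset. If DAPI and NeuN are also dim, suspect processing. If only EdU is, consider uptake or dilution through extra divisions.

2. Compare littermates, with the animal as the unit and litter accounted for, since dosing and embryonic stage vary between dams.

3. Genotype a few litters at E18. Three of 27, against about seven expected, could be chance, but your survivors might be the mildly affected ones. Closely spaced EdU injections around E12 can themselves cause stillbirth or abandonment, so compare losses and genotype ratios with uninjected litters before blaming the mutation alone.

If the difference holds, collect embryos two hours after an E12 pulse to compare initial labeling, then birthdate at E11 and E13 or E14. A true shift should produce a compensating increase on another day.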